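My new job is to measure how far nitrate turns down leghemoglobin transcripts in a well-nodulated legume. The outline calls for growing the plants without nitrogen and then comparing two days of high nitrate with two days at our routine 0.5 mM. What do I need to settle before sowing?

Low-versus-high data arise when a dose that permits nodulation gets adopted as the control. Yet nodules can tolerate a dose and still respond to it. In Lotus japonicus raised nitrate-free, two days at 0.5 mM can roughly halve leghemoglobin transcripts, with differences among genes. My legume may differ, but if it does the same, I'll underestimate the response and have no way of noticing. One more group settles that. I'll keep some plants at 0 mM, harvest everything at the same age, and compare both doses with those plants.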